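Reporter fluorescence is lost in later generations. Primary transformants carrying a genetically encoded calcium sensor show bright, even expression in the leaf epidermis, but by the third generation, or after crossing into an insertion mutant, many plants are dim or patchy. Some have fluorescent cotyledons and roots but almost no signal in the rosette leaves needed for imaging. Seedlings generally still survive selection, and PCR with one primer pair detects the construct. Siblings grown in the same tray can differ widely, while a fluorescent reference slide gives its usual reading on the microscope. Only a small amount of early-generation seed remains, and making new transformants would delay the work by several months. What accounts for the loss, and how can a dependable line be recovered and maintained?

This is almost certainly transgene silencing. It often increases with generation, plant age and homozygosity, especially with repeated inserts or a 35S promoter. Insertion mutants carrying their own 35S sequences can also trigger it. Selection and PCR do not show that the sensor is expressed.

1. Screen existing families first, using rosette leaves at imaging age and fixed settings. Sow a little early seed alongside, and harvest bright plants individually.

2. Find stable families. Look for 3:1 marker segregation, check copy number by qPCR because one locus can contain repeats, and keep homozygous families whose adult leaves stay uniformly bright for two generations. If only hemizygotes stay bright, maintain them by backcrossing.

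3. Bulk the earliest good generation, store it cool and dry, and return to it for experiments.

4. Repeat mutant crosses with that stock, comparing mutants with wild-type siblings of similar brightness.

If confirmation is needed, low sensor RNA in dim leaves, with an intact cassette by overlapping PCRs, separates silencing from rearrangement.

Start backup transformations now with a UBQ10-driven sensor, including directly into the mutant, and keep several independent single-copy lines. An rdr6 background prevents much post-transcriptional silencing, but will not reliably reverse promoter silencing and has phenotypes of its own. Meanwhile, evenly bright plants are usable if they respond normally to a control stimulus.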